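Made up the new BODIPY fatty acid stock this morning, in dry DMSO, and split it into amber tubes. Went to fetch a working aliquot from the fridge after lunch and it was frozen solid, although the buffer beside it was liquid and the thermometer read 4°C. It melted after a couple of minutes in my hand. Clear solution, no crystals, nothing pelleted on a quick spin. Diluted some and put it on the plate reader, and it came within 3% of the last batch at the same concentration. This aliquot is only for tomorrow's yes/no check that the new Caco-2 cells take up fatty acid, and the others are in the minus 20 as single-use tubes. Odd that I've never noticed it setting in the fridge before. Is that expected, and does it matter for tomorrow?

Yes, it's expected, and it won't matter tomorrow. Pure DMSO freezes at about 18.5°C, so it sets in a fridge while aqueous buffer stays liquid. Earlier stocks may have absorbed enough water to lower their freezing point, or simply supercooled. A clear solution, no pellet and a reading within 3% of the last batch all say yours is fine.

For tomorrow:

1. Let the tube reach room temperature before opening it, to keep condensation out, then vortex and spin briefly once it has fully melted.
2. Dilute into warm, serum-free buffer just before use. If you have no established conditions, about 2 µM with 0.1% fatty-acid-free BSA for 15 to 30 minutes at 37°C is a reasonable start, keeping DMSO around 0.1% or less.
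3. Wash with cold buffer containing BSA to remove surface dye, and compare with unstained cells. A quick look under the microscope will confirm that the signal is inside them.

The single-use tubes can stay at minus 20 as they are.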